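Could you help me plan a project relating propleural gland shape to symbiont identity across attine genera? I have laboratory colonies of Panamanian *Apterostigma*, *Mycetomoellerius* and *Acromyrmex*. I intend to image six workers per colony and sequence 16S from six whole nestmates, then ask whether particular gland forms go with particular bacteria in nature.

Collect fresh workers at wild nests, including newly emerged ants and foragers. Dissect plates and guts, and sequence each separately, with blanks and no culturing.

Your current design could pair glands with the wrong bacteria. Captive *Mycetomoellerius zeteki* can bear *Amycolatopsis* on plates that show none in the wild. Meanwhile, canal zone lower attines carry gut *Pseudonocardia* nearly identical to those on *Acromyrmex* plates, so whole-ant extracts would credit glands with gut residents. Base your analysis on the field plate sequences, and image nestmates from those same collections.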